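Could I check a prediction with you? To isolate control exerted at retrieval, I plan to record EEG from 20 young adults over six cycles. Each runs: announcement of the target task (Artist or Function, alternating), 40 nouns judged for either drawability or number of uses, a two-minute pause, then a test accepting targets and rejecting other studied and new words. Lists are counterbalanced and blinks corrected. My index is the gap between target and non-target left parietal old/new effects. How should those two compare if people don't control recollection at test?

Equal effects would be expected without retrieval control only if targets and non-targets reached the test equally well learned. Consider a participant who hears that Artist is the target before studying. As each noun arrives, its judgement reveals whether it will later need accepting. Drawability words merit attention and elaboration, whereas Function words can be judged and dropped, since a forgotten non-target is correctly rejected as new anyway. The two-minute pause then offers time to rehearse the roughly 20 targets.

By the test, targets are probably more recollectable. The compulsory judgements ensure some encoding of both classes but do not equalise it, and six cycles give ample opportunity to learn the strategy. Counterbalancing cannot help, because the advantage follows target status. Since the parietal effect grows with the amount recollected, this bias could plausibly rival the gap sought.

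The target effect should therefore be larger than the non-target effect even with no control at test, so the index does not isolate retrieval. Announce the target only after the pause, immediately before testing, and make its order unpredictable, since alternation would give it away. Approximately equal effects then become the appropriate prediction without control.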